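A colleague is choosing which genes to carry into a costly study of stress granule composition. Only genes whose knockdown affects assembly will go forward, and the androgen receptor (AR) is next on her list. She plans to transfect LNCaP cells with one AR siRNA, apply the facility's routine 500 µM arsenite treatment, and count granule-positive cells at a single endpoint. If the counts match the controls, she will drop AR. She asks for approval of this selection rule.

Replace the deciding assay with a time course under enzalutamide plus mild arsenite. The delay that AR siRNA causes in these cells disappears above about 100 µM, so her rule would discard AR on a test unable to detect its effect.

She should pretreat both groups for 24 hours, beginning with 10 µM enzalutamide, and add 20 µM arsenite. Wells fixed at 30, 60 and 75 minutes should be stained for G3BP1 and YB-1. The decision rests on the first two times, since the gap fades by the third. Vehicle and single-agent wells must show that only the combination induces granules in controls. Her routine treatment can stay as proof that both groups can form them.

A lag alone does not yet justify the expense. The known delay depends on one siRNA and might be off-target, so she needs an independent siRNA and a check that major granule protein levels hold steady.

Withhold approval of the present rule. Advance AR if the early lag survives those checks, listing its knockdown as delaying assembly rather than blocking it.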